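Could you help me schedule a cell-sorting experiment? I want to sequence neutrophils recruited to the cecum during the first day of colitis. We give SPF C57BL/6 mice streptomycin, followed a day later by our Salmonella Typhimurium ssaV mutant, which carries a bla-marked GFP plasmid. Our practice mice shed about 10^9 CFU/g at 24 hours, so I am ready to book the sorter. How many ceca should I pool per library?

After streptomycin, SPF mice can carry a SPI-2 mutant densely yet be barely inflamed at 24 hours, even with SPI-1 intact. You may have few neutrophils to sort.

Confirm your strain's ampicillin resistance, then replace streptomycin with one 20 mg ampicillin gavage 24 hours before infection. Day-one fecal lipocalin-2 can be roughly 100-fold higher. The evidence is limited and colonies differ, so pilot this first, looking for lipocalin-2 well above 200 ng/g and inflamed cecal sections. Then divide the cells needed per library by the pilot's sorted yield per cecum.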